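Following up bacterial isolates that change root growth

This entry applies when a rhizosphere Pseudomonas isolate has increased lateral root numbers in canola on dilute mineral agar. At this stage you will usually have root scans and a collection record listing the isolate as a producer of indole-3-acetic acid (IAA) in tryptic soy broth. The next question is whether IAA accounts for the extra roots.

1. Culture the isolate in both liquid plant medium and broth, each with and without tryptophan. This comparison matters most. Trichoderma can make IAA in broth yet yield none detectable in plant medium, despite added precursor. Whether your bacterium behaves similarly needs checking.

2. Record growth, and include sterile and IAA-spiked media, because poor growth or recovery can also give negatives.

3. Bring supernatants to pH 3 so that IAA enters ethyl acetate, extract in darkness, and concentrate.

4. Separate extracts beside IAA by silica thin-layer chromatography, then stain with van Urk and Salkowski reagents (1:3) at 90°C for seven minutes. Require matching position, matching colour and strengthening with tryptophan, because other metabolites co-migrate. Tube Salkowski tests also detect other indoles.

5. Apply extracts, solvent and IAA separately to Arabidopsis DR5::GUS auxin reporter seedlings for 24 hours, then stain, because a convincing spot may be inactive.

6. Report a broth-only positive as "capable of production, but undetected in plant medium". These qualitative tests cannot exclude traces or production induced by roots.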